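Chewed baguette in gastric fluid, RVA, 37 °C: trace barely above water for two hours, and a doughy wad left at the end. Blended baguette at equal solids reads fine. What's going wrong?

Most likely the chewed bread never disperses. Chewing packs it into a cohesive bolus, which rides round with the paddle because the smooth cup gives it nothing to break against, so you measure mainly the surrounding liquid. Salivary amylase may contribute by digesting starch, especially inside the wad where acid arrives slowly. Weak pepsin action is the third candidate, since bread buffers the acid.

I'd work through it in this order:

1. Stop a run after five minutes and look. If there is a lump, keep the standard paddle and fix three plastic baffles (1 × 1 × 50 mm) vertically inside the cup, evenly spaced, leaving about 1 mm clearance. Check that the paddle turns freely and the fixing survives warm acid, then try 120 rpm and look again. Brief spikes are probably fragments catching, a rough guide to breakup. Baffles alter the calibration, so treat viscosities as comparative.
2. If it disperses but stays thin, give blended bread two minutes with fresh or boiled saliva before acidifying. A drop with fresh saliva alone implicates amylase, so standardise chewing time and acidify immediately.
3. Check the pH with the bread mixed in. Adjust to 3, add fresh pepsin to 2,000 U/mL and recheck after ten minutes.

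If you don't need to follow breakup, tease the bolus apart in some gastric fluid, push it through a roughly 2 mm sieve and transfer everything to a plain cup. Mix at 960 rpm for 10 seconds, then measure at 160 rpm.

If the dispersed sample still reads near water, raise the solids, weighing each bolus to allow for saliva. Failing that, use blended bread with a timed amylase step. If survival of the wad is what interests you, sieve, dry and weigh what remains at set times.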